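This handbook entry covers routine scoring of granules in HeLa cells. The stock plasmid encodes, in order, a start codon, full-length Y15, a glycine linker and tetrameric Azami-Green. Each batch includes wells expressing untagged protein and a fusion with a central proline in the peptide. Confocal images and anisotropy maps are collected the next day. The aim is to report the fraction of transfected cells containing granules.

1. Use the plasmid unchanged. Y15 can assemble poorly when it ends a protein, but here it comes first, so no trailing HA is needed.
2. Count cells with granules as usual. Monomeric cargos can cluster while looking diffuse, but this tetramer supports visible puncta.
3. Apply one threshold to cells of similar brightness, because expression affects assembly.
4. Check that both controls stay diffuse with higher anisotropy, which ties the granules to the tag.
5. Divide granule-positive cells by all fluorescent cells scored, so that untransfected cells don't dilute the result.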